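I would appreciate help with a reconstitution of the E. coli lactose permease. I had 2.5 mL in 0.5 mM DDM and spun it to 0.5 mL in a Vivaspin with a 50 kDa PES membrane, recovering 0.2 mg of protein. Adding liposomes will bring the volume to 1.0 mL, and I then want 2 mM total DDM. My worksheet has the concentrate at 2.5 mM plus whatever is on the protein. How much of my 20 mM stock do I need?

Plan on roughly 75 µL. Although DDM micelles weigh about 70 kDa, dilute DDM crosses your device essentially freely. It would build up in a 30 kDa PES or 50 kDa cellulose unit, so micelle mass and cutoff are no guide.

First, estimate free DDM as initial × [1 + cf × (n − 1)]. Your fold concentration, n, is five, and the concentration factor, cf, is about zero for this device and feed. That leaves 0.5 mM, or 0.25 µmol.

Next, add bound DDM, which stays regardless. It is usually below two grams per gram of protein. Provisionally assuming one gives 0.2 mg, or 0.39 µmol, for a total of 0.64 µmol.

Then calculate stock volume = (target × mixture volume − amount present) / (stock − target) = (2 × 1.0 − 0.64) / 18, or about 0.075 mL. Your worksheet would have called for only 20 µL.

The factor rests on limited replication, so repeat the spin with buffer alone and confirm that DDM in the retentate and filtrate adds up to the feed. Assay your sample too if you can spare some.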